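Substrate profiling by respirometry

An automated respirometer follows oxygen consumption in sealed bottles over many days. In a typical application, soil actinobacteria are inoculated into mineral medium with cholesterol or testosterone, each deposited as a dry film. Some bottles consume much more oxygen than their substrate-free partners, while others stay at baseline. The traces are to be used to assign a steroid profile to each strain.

A flat oxygen trace looks the same whether cells lack the pathway or cannot use the steroid as it was presented. The presentation they require differs by both strain and compound. It cannot be deduced from solubility tables or from a vigorous trace on another steroid, so dry films alone can understate the profile.

Allocate three treatments to each combination: no carrier, methyl-β-cyclodextrin at 0.5–1.5%, and tyloxapol at 0.05–0.5%. Neither additive substitutes for the other. When channels are scarce, run the films first and put every inactive combination through both carriers afterwards. Establish tolerance beforehand on a known substrate.

Since additives may themselves alter respiration, subtract the oxygen uptake of an inoculated, steroid-free bottle containing the same carrier. Include matching uninoculated steroid bottles as well. At the end, measure protein and extract whole bottles for steroid and metabolites, because partial oxidation also consumes oxygen.

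Assign growth on the steroid when net protein gain and steroid loss recur together under any treatment. Describe other outcomes by what was observed and which treatments were tried.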